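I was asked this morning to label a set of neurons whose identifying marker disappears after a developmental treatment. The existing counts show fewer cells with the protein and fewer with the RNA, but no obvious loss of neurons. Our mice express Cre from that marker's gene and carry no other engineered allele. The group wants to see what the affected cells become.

What the virus needs is Cre protein, which recently silenced cells may still contain. I'll therefore co-stain Cre with marker protein, and separately with marker RNA, at the injection age. If treatment raises the marker-negative share of Cre-positive cells while Cre totals hold steady, I'll promptly inject a fast Cre-dependent vector, with no reporter cross needed. I'll keep labeled cells lacking the marker, since calling them leak would hide the effect. Retention is poorly characterized, so if Cre is missing, I'll inject earlier or use a permanent lineage label.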